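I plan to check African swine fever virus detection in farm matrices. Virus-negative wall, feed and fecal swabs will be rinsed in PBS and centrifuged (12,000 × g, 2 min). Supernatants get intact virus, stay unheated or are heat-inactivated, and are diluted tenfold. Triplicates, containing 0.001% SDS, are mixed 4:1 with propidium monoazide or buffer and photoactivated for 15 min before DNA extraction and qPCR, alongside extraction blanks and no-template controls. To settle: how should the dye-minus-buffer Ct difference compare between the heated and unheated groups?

The dye blocks amplification only of DNA it can reach. Heating disrupts the envelope and capsid, exposing the genome, while intact particles exclude the dye. Each dye-treated sample is compared with the same matrix given buffer, so extraction losses and PCR inhibition should largely cancel in the subtraction.

Could swab material, helped by the SDS, let dye into intact virus? It would have to breach several layers, including the capsid and inner membrane, during a short treatment. SDS at 0.001% is about 35 µM, tens of times below the level at which it forms micelles even in saline. Any bile salts or cleaning residues have been rinsed into PBS and then diluted tenfold, and organic matter tends to bind detergent and dye, weakening their action. This virus is also very stable in organic material. Appreciable leakage is therefore unlikely, and the unheated group would reveal it as a large shift.

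Unheated samples should show a difference near zero, perhaps up to a cycle or two from free DNA and damaged particles already in the stock. Heated samples should shift by several cycles or more, with some possibly becoming undetectable. I expect the dye-minus-buffer Ct difference to be clearly larger in the heated group in all three matrices.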